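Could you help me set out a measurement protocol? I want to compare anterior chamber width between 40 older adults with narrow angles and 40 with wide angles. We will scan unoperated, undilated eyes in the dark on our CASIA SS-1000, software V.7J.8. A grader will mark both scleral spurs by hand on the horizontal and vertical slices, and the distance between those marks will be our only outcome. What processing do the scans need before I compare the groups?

Measure directly between your hand-placed marks and compare the widths as usual. The scans need only ordinary quality control.

Extra processing is required on this system when the outcome is iris volume. The automatic outlines routinely omit the iris root and pupil margin, even in clear images, leaving that volume about 7-10% below expert tracing on average, and every slice then has to be corrected. Your width is the distance between two scleral landmarks chosen by a person. The iris outline never enters that calculation, so editing it would leave your numbers unchanged.

1. Keep fixation and darkness consistent for both groups. Hold the lids clear without pressing on the globe, since pressure can distort the anterior segment.

2. Review the horizontal and vertical slices while the participant is still seated. Repeat the scan if it is off centre, shows movement, or has a lid covering either spur.

3. Give the grader coded images in random order, with group labels removed.

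4. Use one written definition of the spur, such as the inward projection of the sclera where the curvature of the inner wall changes. Record a slice as ungradable if either spur cannot be identified.

5. Measure the straight distance from spur to spur with the instrument's calibrated tool. Keep horizontal and vertical widths separate, and decide beforehand which is primary.

6. Have a random subset marked again without sight of the first marks, so that you can report repeatability. Spur placement is the main source of reader error here.

7. Analyse one eye per person, or use a model that accounts for paired eyes. Report the group difference with its confidence interval, allowing for age and sex where appropriate.

Put your grading time into consistent spur placement, and go ahead with the comparison without retracing the iris.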